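Seeing little freezing, you might label a mouse a poor learner. But mice that watch others receive tones and shocks show weaker fear learning afterwards if housed alone from the day before watching. The reason is unknown.

Small tumours can mislead too. B16F10 melanoma cells grown crowded stay viable but establish themselves poorly in mice, probably because they have become more mature and slower-growing. In each case, a lingering effect of earlier conditions looks like inherent weakness.

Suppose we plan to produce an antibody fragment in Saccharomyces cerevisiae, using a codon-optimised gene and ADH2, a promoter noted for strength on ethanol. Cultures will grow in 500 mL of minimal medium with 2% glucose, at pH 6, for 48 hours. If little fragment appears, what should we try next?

Our cells, too, have a past that the benchmark omits.

| Case | Earlier condition | Test | Wrongly blamed |
|---|---|---|---|
| Mouse | Isolation | Fear training | Ability |
| Melanoma | Crowding | Injection | Cell line |
| Yeast | Glucose exhaustion | Expression on ethanol | Fragment |

Isolation and crowding can be avoided, but glucose exhaustion is our switch, so change the promoter. Ethanol-grown strength is a poor guide here: after the diauxic shift, ADH2 delivers about thirtyfold less, for uncertain reasons. Try SSA1 first, since it rises across the shift and peaks near 48 hours; HXT7 peaks near 24. The evidence is slim, so confirm with GFP time courses in this medium, then compare growth and fragment yield for the best two.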